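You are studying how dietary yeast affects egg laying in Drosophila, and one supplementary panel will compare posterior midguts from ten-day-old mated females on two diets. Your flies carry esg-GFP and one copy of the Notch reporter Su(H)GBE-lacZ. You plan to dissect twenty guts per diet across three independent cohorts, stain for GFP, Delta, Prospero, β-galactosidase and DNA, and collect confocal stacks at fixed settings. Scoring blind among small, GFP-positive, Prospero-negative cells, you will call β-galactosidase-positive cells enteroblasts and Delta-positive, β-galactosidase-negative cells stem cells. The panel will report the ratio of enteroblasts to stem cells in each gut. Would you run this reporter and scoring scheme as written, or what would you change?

It helps to check what each marker contributes. In the midgut, esg-GFP labels both stem cells and enteroblasts. Stem cells display Delta, which activates Notch in their neighbours, and Su(H)GBE-lacZ reports that activation in enteroblasts. Excluding Prospero-positive cells removes the enteroendocrine lineage, while counting only small cells removes maturing enterocytes that still contain GFP.

One possible worry is that β-galactosidase lingers after Notch signalling stops. That would matter if you were timing the signal, but you are identifying cells that have received it, and the size and GFP criteria already exclude most of their older descendants. One reporter copy is normally sufficient with antibody staining, and both diets share the same dosage. Cells positive for both Delta and β-galactosidase also have a clear assignment, because your rule calls them enteroblasts.

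Delta staining can be faint and punctate, so some progenitors will be negative for both markers and go uncounted. Confocal stacks help you find those puncta, and requiring a positive marker avoids calling every unlabelled cell a stem cell. Delta and Prospero antibodies are often both raised in mouse, but Prospero is nuclear while Delta lies at membranes and in vesicles, so they can be distinguished even in one channel.

Yeast can change gut size and progenitor turnover. A ratio within each gut does not depend on its overall size, and a shift in progenitor balance is what you want to see. Age, sex, mating status and region are matched, while blind scoring, fixed settings and three cohorts address observer bias and batch variation. Twenty guts per diet is reasonable for this comparison.

Run the reporter and scoring scheme as written. I am confident it suits a supplementary panel comparing the ratio of enteroblasts to stem cells.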